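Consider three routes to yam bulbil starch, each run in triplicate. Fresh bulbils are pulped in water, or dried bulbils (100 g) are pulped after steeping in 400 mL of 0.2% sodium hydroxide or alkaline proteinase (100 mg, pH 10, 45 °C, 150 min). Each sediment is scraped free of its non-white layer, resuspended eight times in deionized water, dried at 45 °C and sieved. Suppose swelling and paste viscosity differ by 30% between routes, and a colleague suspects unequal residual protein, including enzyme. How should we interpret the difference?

Let's put the protein budget on the board first. We add 100 mg of enzyme to 100 g of bulbils, so even complete retention would give only a few tenths of a percent of the starch, as a rough estimate. The enzyme is soluble, and eight resuspensions should remove nearly all of it. Bulbil protein starts higher, but the soluble part washes out and most of the insoluble part leaves with the scraped layer. Tuber-type starches generally clean up readily. To shift swelling and viscosity by 30%, we would probably need protein differences of roughly a percent or more, whereas we expect tenths.

What else fails to cancel between routes? The final washing, drying and sieving are shared, but they don't erase earlier treatment. Alkali can leach amylose, strip granule-bound components and change phosphate counterions, while the warm enzyme steep may slightly anneal the granules. Those are real changes to the starch produced. The water route also starts with fresh bulbils, so its comparison with the others includes the effect of drying the tissue. Only the two steeped routes share a starting material.

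We should therefore read the 30% as a real effect of the overall isolation route on starch properties, with leftover protein or enzyme unlikely to be the main cause. A routine nitrogen assay can answer the colleague, with pastes compared at equal dry solids. If we later want to attribute the difference specifically to steeping chemistry, we would add dried bulbils extracted in water.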